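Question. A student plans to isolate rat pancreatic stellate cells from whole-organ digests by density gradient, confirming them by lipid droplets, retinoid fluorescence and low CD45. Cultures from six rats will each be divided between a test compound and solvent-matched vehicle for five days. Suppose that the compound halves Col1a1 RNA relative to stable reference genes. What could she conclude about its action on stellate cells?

Model answer. Variation among animals is the familiar objection, but each rat provides its own control. The weaker point is that the cells are named from a few traits, with no survey of what else in the tissue would pass. Such rules tend to gather several lineages and ascribe their combined behaviour to one. In the mouse abdominal cavity, for instance, the macrophage marker CD115 also picks up apparent dendritic cells.

Mouse stellate preparations can pass her checks while about a third of their cells are mesothelial. The rat pancreas has a mesothelial covering too, so the same mixture is plausible, though unconfirmed. A compound that favoured mesothelium over fibroblasts could change the bulk collagen signal without altering expression in any stellate cell. She could conclude only that Col1a1 fell in the culture.

To go further, she should measure the mesothelial genes Msln and Upk1b against the fibroblast gene Dpt in both arms at harvest. She should also count GPM6A-positive cells, having verified the markers on rat sections. Negligible mesothelium in both arms would dispose of this explanation. Otherwise she must purify and repeat. In mice that means adding SCA1 selection to a retinoid-positive, F4/80-negative sort. In rats she needs a locally validated fibroblast gate, which should deplete Msln and Upk1b while retaining Dpt.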